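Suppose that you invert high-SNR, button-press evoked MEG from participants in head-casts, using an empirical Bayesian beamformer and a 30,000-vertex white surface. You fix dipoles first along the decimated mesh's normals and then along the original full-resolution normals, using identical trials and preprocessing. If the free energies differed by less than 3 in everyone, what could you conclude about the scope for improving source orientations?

Model answer: Free energies are comparable only for the same data, but identical trials and preprocessing satisfy that requirement.

The weakness lies in testing an assumption by comparing two close variants of it. Agreement is expected whenever the variants are separated by less than the measurement can detect, whether both are nearly right or both badly wrong. An error that they have in common is never tested.

Both models here assume that current runs perpendicular to the white boundary, which cortical columns need not do. Their orientations differ by about 10°, while MEG with good SNR becomes sensitive at about 15°. The tie therefore probably reflects the smallness of the change. It would show that restoring normals brings no detectable benefit, but to infer that orientations are already optimal would be to overlook an available improvement.

That improvement usually comes from replacing white normals with link vectors, which run from white to pial vertices and differ from the normals by about 25°. To test it, retain the same vertex pairs through decimation and give each white source the direction (p − w)/‖p − w‖, where p and w are its pial and white positions. Confirm that the mean rotation exceeds about 15°, recompute the lead fields and invert the same trials. Subtract the decimated-normal free energy, counting values above 3 as better fit and those below −3 as worse.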